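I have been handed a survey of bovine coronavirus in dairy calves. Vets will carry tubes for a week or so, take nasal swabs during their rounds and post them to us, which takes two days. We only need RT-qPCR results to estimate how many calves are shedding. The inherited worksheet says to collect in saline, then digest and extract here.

A quick prevalence figure could count weak shedders as negative, because RNases in the mucus would have had two days to attack the target. No digest at my bench can undo that, so I want the protease waiting in the tube.

My instinct is that diluted proteinase K would die in a vet's bag, but in plain water it stays usable for a couple of weeks at room temperature. I will dispense 1 mL at 0.4 mg/mL in nuclease-free water and process swabs by day three. Lids stay on through 37°C and 75°C, half an hour apiece, before extraction. I cannot assume inactivation until it is validated.

I am borrowing from limited human SARS-CoV-2 evidence, which says nothing about calves or hot vehicles. I will let dilutions of carried and fresh enzyme digest BSA for an hour and compare loss of the 66 kDa gel band. I will also hold virus-spiked calf mucus in these tubes for zero, one and three days at our worst temperature, including a near-limit spike and a stabilizer reference. Paired calf swabs come last.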